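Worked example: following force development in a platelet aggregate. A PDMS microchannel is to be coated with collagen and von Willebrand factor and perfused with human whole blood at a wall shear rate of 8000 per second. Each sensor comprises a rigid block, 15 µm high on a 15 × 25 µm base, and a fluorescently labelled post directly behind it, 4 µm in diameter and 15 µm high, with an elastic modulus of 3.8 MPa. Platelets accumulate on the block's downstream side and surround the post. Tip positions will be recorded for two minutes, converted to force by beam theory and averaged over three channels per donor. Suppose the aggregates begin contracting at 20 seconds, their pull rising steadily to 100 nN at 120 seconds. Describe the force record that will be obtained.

The post acts as a cantilever spring. An aggregate bridging the gap pulls its tip upstream towards the rigid block, and force is calculated as F = kδ. For a cylinder loaded at its tip, k = 3πEd⁴/(64L³), which here is about 42 nN/µm.

Could the flowing blood bend the post enough to imitate contraction? Taking viscosity as roughly 3.5 mPa·s gives a wall shear stress near 30 Pa, so a fully exposed post might experience very roughly 20 nN of drag. This post, however, sits directly behind a much wider block of equal height, where sheltering should reduce the load to a few nanonewtons. That drag appears as soon as flow starts, so it is largely absorbed into the baseline. Any extra drag on the growing aggregate acts mainly downstream and cannot imitate a rising pull towards the block.

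The record will therefore follow the contraction. It will remain near zero for the first 20 seconds while platelets accumulate, then rise approximately linearly at 1 nN per second, corresponding to tip movement of about 24 nm per second. At 70 seconds it will read about 50 nN, with a deflection of 1.2 µm. Averaging the three channels will smooth the tracking noise, and the trace will end at 120 seconds, still rising, at about 100 nN and a deflection of 2.4 µm.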